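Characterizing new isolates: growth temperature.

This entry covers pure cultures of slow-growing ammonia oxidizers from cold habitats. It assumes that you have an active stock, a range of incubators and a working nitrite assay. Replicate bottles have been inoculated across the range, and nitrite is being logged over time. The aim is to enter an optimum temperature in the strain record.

1. Book incubators for about a year, because the coldest cultures need it.
2. Grow the early leader, its neighbors and a maintenance-temperature control through three or more passages. Initial speed may be unsustainable, and decline can outlast two passages.
3. Standardize dilution and nitrite at transfer so that passages are comparable.
4. Track final nitrite and the exponential slope of ln(nitrite) over time. Continued decline relative to the control disqualifies a temperature.
5. Record the fastest stable temperature, since an optimum should describe lasting growth.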